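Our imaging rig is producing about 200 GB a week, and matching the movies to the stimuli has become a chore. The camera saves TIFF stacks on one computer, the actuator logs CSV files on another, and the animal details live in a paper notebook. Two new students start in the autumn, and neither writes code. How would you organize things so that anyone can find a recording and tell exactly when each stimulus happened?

I'd give every recording one ID and one folder, and record the stimuli and frames on the same clock.

1. Wire the camera's exposure output and the actuator's trigger or position signal into one DAQ, sampling at 5 to 10 kHz. This ties stimuli to frames even when the computer clocks drift.
2. Use IDs such as 2025-09-15_M042_run03 on the TIFF, CSV and sync file, with folders arranged by animal and session.
3. Keep a shared spreadsheet with one row per recording, covering ID, genotype, sex, age, tissue, protocol, operator and notes. Use dropdown menus, and photograph the notebook page into the folder.
4. Have someone write a double-click script that gathers the files, flags mismatched frame counts, and saves each stimulus's time, frame and amplitude. A plot of brightness with stimulus marks makes errors obvious.
5. Copy everything nightly to a server, keeping raw files read-only and a backup elsewhere. Budget about 10 TB a year per copy.

If you have no DAQ, let the actuator trigger flash a small LED visible in a corner of the image. For old recordings, match by timestamps and visible tissue movement, and mark the timing as approximate.

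Before autumn, ask a colleague to find a recording and its third stimulus using only a one-page checklist, then fix wherever they get stuck.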